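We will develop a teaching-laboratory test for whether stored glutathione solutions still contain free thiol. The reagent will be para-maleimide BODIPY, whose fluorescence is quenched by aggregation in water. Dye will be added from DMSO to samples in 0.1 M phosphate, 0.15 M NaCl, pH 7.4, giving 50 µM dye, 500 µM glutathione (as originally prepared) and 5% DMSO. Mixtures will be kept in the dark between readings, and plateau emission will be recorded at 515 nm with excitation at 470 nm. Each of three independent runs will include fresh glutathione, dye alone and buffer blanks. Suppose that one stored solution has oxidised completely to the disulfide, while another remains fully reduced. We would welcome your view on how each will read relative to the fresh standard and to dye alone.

Your signal reports how much dye is dissolved as separate molecules. In 5% DMSO, the hydrophobic dye should be largely aggregated and dim. Reduced glutathione adds readily to the maleimide at pH 7.4, attaching a charged peptide that draws the dye into solution and restores its emission. The disulfide has no thiol with which to do this.

Could the oxidised sample brighten anyway? Its 250 µM disulfide still carries amino groups, but these are mostly protonated and react orders of magnitude more slowly than thiol at this pH. It is also too hydrophilic to disperse the dye as a detergent would. Maleimide hydrolysis could produce a more soluble dye and raise the background during a long wait, but thiol addition is much faster, and dye alone read at the same time will show the same drift.

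Could a real signal be hidden? At 50 µM, BODIPY absorbs an appreciable share of the excitation light and reabsorbs some emission at 515 nm. That will compress the contrast, but it affects fresh and stored reduced samples equally and is unlikely to erase the difference between dissolved and aggregated dye.

I would expect the fully reduced solution to reach essentially the same bright plateau as fresh glutathione, and the fully oxidised solution to stay at or near dye alone. The test should therefore distinguish your two cases clearly. Do tell students that glutathione starts in tenfold excess, so a sample that is roughly 90% oxidised could still approach the full plateau. A bright reading shows that free thiol remains, without showing that the solution is fully reduced.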